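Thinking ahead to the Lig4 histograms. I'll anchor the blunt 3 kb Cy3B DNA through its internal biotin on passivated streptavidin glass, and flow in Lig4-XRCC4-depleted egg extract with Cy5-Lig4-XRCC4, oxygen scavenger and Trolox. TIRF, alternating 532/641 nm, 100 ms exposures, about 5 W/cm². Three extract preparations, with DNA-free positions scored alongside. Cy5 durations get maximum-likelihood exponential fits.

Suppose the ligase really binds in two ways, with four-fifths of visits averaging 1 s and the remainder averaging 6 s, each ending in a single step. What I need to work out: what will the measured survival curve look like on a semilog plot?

Your assumed kinetics give a true survival curve of S(t) = 0.8 exp(−t/1 s) + 0.2 exp(−t/6 s), so the question is whether the imaging would reshape it.

Bleaching adds its rate to each departure rate and affects the long visits most. To halve the 6 s component, Cy5 would have to last only about 6 s. At 5 W/cm², with alternating excitation, scavenger and Trolox, I'd roughly expect a minute or longer. A 60 s bleaching lifetime would give 0.98 s and 5.5 s, leaving the phases well separated. Immobilised Cy5 complex in extract would supply the correction.

Sampling costs you some of the briefest visits. With a red frame about every 0.2 s, you might miss roughly 10 to 25% of fast events, depending on your detection rule, and only a few percent of slow ones. That slightly raises the slow fraction without changing either slope, provided the likelihood accounts for your minimum detectable duration.

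You should see a steep initial drop bending into a shallower, straight tail. The two components contribute equally at about 1.7 s, and the curve is almost entirely the slow one beyond 4 to 5 s. Survival will be roughly 0.46 at 1 s, 0.16 at 3 s and 0.04 at 10 s, with the tail extrapolating back to about 0.2 or slightly above. A two-exponential fit should return close to 1 s and 5.5 to 6 s, while a single exponential near 2 s will visibly miss the tail.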